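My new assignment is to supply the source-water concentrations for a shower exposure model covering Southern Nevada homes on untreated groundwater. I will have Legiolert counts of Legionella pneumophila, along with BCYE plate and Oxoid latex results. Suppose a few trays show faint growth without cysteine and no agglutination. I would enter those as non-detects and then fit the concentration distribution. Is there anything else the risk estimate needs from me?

Faint growth paired with no agglutination is the detail I should stop at. In this groundwater, some Legiolert wells containing L. pneumophila behave exactly that way, so entering non-detects would understate exposure. I should expect roughly two thirds of all samples that grow without cysteine to confirm.

I will hold those trays as presumptive and run mip qPCR or MALDI-MS directly on their well fluid, since neither relies on cysteine dependence or latex antigens. Confirmed trays keep their counts in my model. I will enter a non-detect only after additional positive wells also fail.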